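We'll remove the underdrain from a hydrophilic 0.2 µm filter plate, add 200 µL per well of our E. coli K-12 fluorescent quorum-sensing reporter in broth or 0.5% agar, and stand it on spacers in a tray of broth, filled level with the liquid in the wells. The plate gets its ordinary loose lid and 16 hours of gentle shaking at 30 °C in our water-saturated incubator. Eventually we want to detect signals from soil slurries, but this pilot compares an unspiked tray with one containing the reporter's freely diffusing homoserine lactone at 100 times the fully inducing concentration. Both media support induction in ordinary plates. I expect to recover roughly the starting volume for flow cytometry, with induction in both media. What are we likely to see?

The expected result requires the wells to retain their liquid, the signal to reach the cells, and the cells to respond and be recoverable.

A wetted hydrophilic membrane passes liquid, so the wells could drain or fill if there were a pressure difference. Here the levels are matched, leaving essentially no hydrostatic head. Salts and nutrients cross 0.2 µm pores freely and cannot sustain an osmotic difference, while the bacteria are retained. Evaporation could lower the tray level and draw liquid from the wells, but the water-saturated incubator should make that loss small. Gentle shaking should mainly cause small, reversing flows.

Signal delivery is slowest in agar, where there is no mixing. Assuming a 96-well format, 200 µL stands about 6 mm deep. With a small-molecule diffusion coefficient near 5 × 10⁻⁶ cm²/s, the characteristic distance travelled in 16 hours is √(2Dt), or about 8 mm. Only 1% of the tray concentration is needed, so even the top should reach a fully inducing level within a few hours. The spacers give the broth access to the membranes, and the hundredfold excess leaves ample room for dilution and partial lactone hydrolysis.

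Both media already support induction, and the loose lid allows oxygen in for growth and fluorescence much as in an ordinary plate. K-12 makes no acyl-homoserine lactone of its own, so the unspiked tray should give baseline reporter signal. At harvest, 0.5% agar will be a soft gel, whose fragments could clog the cytometer.

The likely outcome is roughly 200 µL per well, with clear induction in both media over the spiked tray. Run the pilot as planned, dispersing and straining the agar samples before cytometry.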